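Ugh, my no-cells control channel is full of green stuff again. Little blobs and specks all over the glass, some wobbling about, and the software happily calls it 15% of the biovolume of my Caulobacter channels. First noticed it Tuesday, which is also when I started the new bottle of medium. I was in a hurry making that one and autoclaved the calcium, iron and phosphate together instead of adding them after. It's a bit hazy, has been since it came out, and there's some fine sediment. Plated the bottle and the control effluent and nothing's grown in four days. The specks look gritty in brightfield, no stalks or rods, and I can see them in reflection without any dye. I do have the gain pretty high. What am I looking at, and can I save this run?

That is almost certainly calcium and iron phosphate precipitate from autoclaving them together. The haze, clean plates and gritty, reflective specks all fit, and the wobbling is Brownian motion. At high gain, adsorbed dye or stray reflected light can easily pass for green biomass.

To confirm it, add a few drops of 1 M HCl to a few millilitres of the shaken medium. Mineral haze should clear, whereas cells won't. If it stays cloudy, look for cells in phase contrast before going further.

You can probably keep the run as a pilot, but I'd repeat it for quantitative results. The precipitate has taken some iron and phosphate out of solution, and phosphate limitation changes Caulobacter growth and stalk length.

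1. Make fresh medium, adding the calcium, iron and phosphate from separate sterile stocks once it has cooled. Filter sterilise the iron, mix well between additions and check that the bottle stays clear overnight. Filtering the old bottle won't restore the lost nutrients.

2. Swap the bottle and, if you can, the inlet tubing, then flush at your normal flow rate. Expect some grit to stay on the glass, and keep acid and EDTA out of the live channels.

3. Set the gain on a Caulobacter channel so that cells sit just below saturation, with the detection window starting at least 10 to 15 nm above the laser line. Image the control with identical settings.

4. Collect reflection alongside fluorescence and use it to mask the brightly reflecting grit, excluding the coverslip surface itself. Check on a few stacks that the mask spares cells. Don't simply subtract 15%, because biofilm traps particles differently from bare glass.

If the control still gives more than a few percent, keep the images for morphology only and restart with clean chambers. Rinse any reusable tubing with dilute citric acid and then plenty of water, and flag all data collected since Tuesday.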